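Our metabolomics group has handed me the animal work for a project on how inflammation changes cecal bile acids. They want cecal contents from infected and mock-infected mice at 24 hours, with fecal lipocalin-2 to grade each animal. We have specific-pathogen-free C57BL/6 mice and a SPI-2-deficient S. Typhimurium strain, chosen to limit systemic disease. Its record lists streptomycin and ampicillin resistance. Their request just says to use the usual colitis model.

What they need above all is a cecum that is inflamed at harvest. I would ordinarily reach for streptomycin, reasoning that SPI-1 drives early colitis and this strain still has it. But a SPI-2 mutant can reach full density after streptomycin with almost no day-one inflammation. We could end up measuring the chemistry of colonization and calling it colitis. Even waiting several days may give only a modest response.

Ampicillin is the better choice, with day-one lipocalin-2 on the order of a hundred times higher. Both drugs thin the microbiota to a similar extent, but they spare different communities. Exactly what triggers the stronger response is unknown.

Here is what I'll submit for approval.

1. I'll confirm that the working stock is ampicillin-resistant, because drug lingering in the gut could otherwise suppress it.
2. I'll distribute littermates between the groups to keep their starting microbiota similar.
3. Every mouse, including the mocks, will get 20 mg ampicillin sodium salt in 50 µL sterile water by a single oral gavage. Antibiotics alter bile acids themselves, so this must match.
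4. Just before infection, I'll collect feces to verify low or undetectable lipocalin-2.
5. At 24 hours after the antibiotic, I'll give 5 × 10^7 CFU orally, or vehicle alone.
6. A day later, I'll collect feces, freeze cecal contents and fix cecal tissue. Infected mice should carry about 10^9 CFU/g feces, with lipocalin-2 well beyond 200 ng/g and matching histology.

The evidence comes from one institution, so I'll run this on a small scale in our colony before committing mass spectrometer time. If counts are high and lipocalin-2 is low, pretreatment is the first thing I'll revisit. I also need to tell the group that any archived samples from streptomycin-treated mice will not be directly comparable with these.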